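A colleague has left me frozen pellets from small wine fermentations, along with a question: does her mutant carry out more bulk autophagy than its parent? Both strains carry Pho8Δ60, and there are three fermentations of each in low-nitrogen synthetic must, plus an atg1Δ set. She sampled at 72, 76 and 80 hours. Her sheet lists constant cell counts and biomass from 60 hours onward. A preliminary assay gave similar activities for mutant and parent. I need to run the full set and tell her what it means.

My first thought is whether similar activities could conceal different fluxes. They can when yeast divide rapidly, because new growth keeps diluting the activated enzyme. A culture doubling every hour and a half holds only around two hours' worth, and a modest excess gets lost against background. With cultures like that, I would want four to eight hours in 200 mM hydroxyurea before accepting a negative.

Her sheet settles the matter. Counts and biomass had leveled off twelve hours before the first sample, so growth was not diluting anything during the sampling window. A drug arrest would add stress with no division to stop. The ordinary assay on these pellets is the right one.

1. I will lyse all pellets in the same way, keeping them cold and spreading the genotypes across batches.
2. I will clear the lysates and measure their protein concentrations.
3. I will assay phosphatase activity with substrate and lysate blanks, checking that the readings are linear with time and protein input.
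4. I will express activity per milligram of protein and use the atg1Δ samples to see how much is independent of autophagy.
5. For each fermentation, I will subtract the 72-hour value from the later ones, so that enzyme activated earlier does not count toward this window.
6. I will compare those increases between strains, treating each fermentation as one replicate, and report the difference with its confidence interval.

If the mutant gains activity faster than its parent while atg1Δ stays flat, that supports increased autophagy. If mutant and parent rise together, I will tell her that there is no detectable increase at this stage of fermentation, and state how large a difference the interval still allows. She does not need to grow anything new for that answer.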